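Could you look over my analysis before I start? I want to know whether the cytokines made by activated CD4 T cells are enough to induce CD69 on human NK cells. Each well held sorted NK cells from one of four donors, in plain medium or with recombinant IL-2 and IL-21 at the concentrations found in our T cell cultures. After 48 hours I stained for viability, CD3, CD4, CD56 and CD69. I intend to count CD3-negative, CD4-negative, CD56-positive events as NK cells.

Your gate suits this experiment. It becomes unreliable when NK cells share a well with activated T cells, because they can then collect CD3 and stain weakly for CD4. In that setting, you would label them with a tracking dye before mixing and identify them by the dye. Your wells contained sorted NK cells and recombinant proteins, so there was no activated T cell population to supply those markers. You can analyse the files you already have.

Exclude debris, doublets and dead cells, then select CD3-negative, CD4-negative, CD56-positive events. Make the CD56 region wide enough to include both dim and bright cells, as cytokines can raise its expression. Set the CD69 threshold with a fluorescence-minus-one control if you collected one, and hold it constant across each donor's conditions.

For every well, divide the CD69-positive NK count by the total NK count and multiply by 100. Subtract the plain-medium value from the cytokine value within each donor, and show all four paired differences alongside viability.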